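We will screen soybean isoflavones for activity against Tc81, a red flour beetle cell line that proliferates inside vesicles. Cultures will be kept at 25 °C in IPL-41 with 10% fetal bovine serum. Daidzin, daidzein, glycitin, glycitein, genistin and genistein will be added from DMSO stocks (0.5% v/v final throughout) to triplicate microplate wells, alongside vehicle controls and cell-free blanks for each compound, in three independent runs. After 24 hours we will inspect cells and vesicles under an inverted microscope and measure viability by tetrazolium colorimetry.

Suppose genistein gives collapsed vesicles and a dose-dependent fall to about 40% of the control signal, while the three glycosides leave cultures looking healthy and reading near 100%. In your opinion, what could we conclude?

I'll start with what the compounds might do to the dye. Phenolic compounds can reduce tetrazolium directly, but the cell-free blanks measure that, and extra colour would hide toxicity. Genistein could also lower reducing activity per cell without killing anything. That limits how literally I take 40%, but collapsed vesicles give me evidence of harm that doesn't depend on dye chemistry.

Next I wonder about the vesicles themselves. Could solvent or handling collapse them and alter the signal? The DMSO, plastic, medium and pipetting are shared with the vehicle and glycoside wells, so they can't readily explain a response that tracks genistein dose. If vesicle walls restrict dye entry, collapse should improve access and raise the reading. To create a 60% fall, I'd need something like substantial loss of collapsed material during aspiration. Adding reagent directly avoids that, and even such selective loss would follow from genistein having damaged the cultures.

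Finally, I consider how much compound reaches the cells. Serum albumin binds isoflavones, and poorly soluble aglycones can precipitate, which the microscope should reveal if it is substantial. Both lower the free dose, so they affect apparent potency without inventing toxicity. The glycosides are more polar and probably enter cells poorly unless their sugar is removed. Extensive hydrolysis in the medium would have made genistin behave like genistein, and it didn't.

I would conclude that genistein is dose-dependently toxic or growth-inhibitory to Tc81, disrupting vesicles and lowering metabolic viability to about 40% of control at 24 hours, while daidzin, glycitin and genistin have no detectable effect at the tested doses. The genistein and genistin comparison indicates that the attached glucose removes activity in this assay, plausibly by limiting uptake. I'd need a death stain or washout to separate killing from arrest, and feeding tests before extending this to beetles, whose guts may release genistein from genistin.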